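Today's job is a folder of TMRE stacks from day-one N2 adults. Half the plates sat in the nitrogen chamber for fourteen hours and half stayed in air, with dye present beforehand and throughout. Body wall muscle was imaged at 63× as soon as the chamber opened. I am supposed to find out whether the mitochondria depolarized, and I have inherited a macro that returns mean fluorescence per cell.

TMRE labels two things in muscle after hypoxia: polarized mitochondria and clumps of aggregated mitochondrial protein. N2 is no exception. The macro would average both, so bright clumps could cover up a real drop. I'll outline the mitochondria generously, find the puncta with one rule for both groups, enlarge them by about one resolution width, and discard those pixels. My readout will be each animal's remaining background-subtracted median relative to same-day air controls, with puncta tallied separately. Polarized fragments might fool my detector, so I should test it on an aggregate reporter strain.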